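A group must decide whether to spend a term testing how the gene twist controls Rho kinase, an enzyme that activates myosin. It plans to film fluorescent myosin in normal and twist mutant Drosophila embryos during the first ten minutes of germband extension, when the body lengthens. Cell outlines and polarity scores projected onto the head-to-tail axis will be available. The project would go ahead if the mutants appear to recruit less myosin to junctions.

**1. Would lower mutant scores justify the project?**

They would not suffice. The score is A·cos(2δ), combining polarity amplitude A with misalignment δ, so a 30° tilt halves it. In this tissue, alignment differences inflate the gap between these genotypes. Removing the projection leaves no clear amplitude gap, though normal embryos briefly gain amplitude slightly faster.

**2. What should the group calculate first?**

Because findings vary between laboratories, it should test its own movies. It should extract the period-2 Fourier component of each cell's perimeter intensity, the pattern that peaks on two opposite sides. This gives A and the polarity angle. Take A before averaging, or differently oriented cells will cancel. Compare A, its change from one minute before to one minute after each frame, and absolute δ, with embryos as replicates.

**3. Which outcome supports the kinase work?**

A shrinking gap with differing angles indicates an alignment effect, which can coexist with altered recruitment. If amplitude or its rate differs, measure myosin density on junctions running from back to belly. Commit the term if that measurement supports reduced recruitment.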